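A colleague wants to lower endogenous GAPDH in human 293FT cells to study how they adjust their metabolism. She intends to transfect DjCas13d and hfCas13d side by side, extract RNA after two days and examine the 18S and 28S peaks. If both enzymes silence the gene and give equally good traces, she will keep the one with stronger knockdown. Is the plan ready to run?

The plan needs RNA-seq. GAPDH is abundant, and against such targets DjCas13d disturbs hundreds of genes without visibly damaging rRNA. Her traces will probably tie it with hfCas13d, which disturbs far fewer. They could even favor DjCas13d, though just one guide supports that possibility. Loss of an untargeted reporter ranks these enzymes for overexpressed targets, but that shortcut is unproven for endogenous genes. She should sequence triplicates of each enzyme with targeting and non-targeting guides, count the genes changed within each pair, and keep the less disruptive enzyme that lowers GAPDH enough.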